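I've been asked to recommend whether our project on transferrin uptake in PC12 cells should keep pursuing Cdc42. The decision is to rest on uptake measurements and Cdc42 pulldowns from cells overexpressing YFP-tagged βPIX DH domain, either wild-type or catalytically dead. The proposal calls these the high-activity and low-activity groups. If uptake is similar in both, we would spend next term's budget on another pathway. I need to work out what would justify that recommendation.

The “low-activity” group is a dead βPIX DH domain in PC12 cells, exactly the combination that raises active Cdc42. It probably does so by releasing endogenous exchange factors that myosin II normally restrains. Similar uptake could mean that we stimulated the pathway twice, and I might abandon it for the wrong reason.

My recommendation needs cells expressing YFP alone, especially as the fragment's effect differs between labs. I'll transfect and collect all three groups together, calculate active over total Cdc42, and repeat. Any reproducible departure from YFP makes the mutant a perturbation, and only a decrease earns it the name “low-activity”.

I also want to know whether endogenous βPIX carries less myosin IIB than in YFP cells. I can try immunoprecipitating it through a site outside DH, blotting for both and comparing myosin per recovered βPIX.

Then I'll read uptake against YFP. If both fragments shift it, their resemblance to each other is no reason to leave Cdc42. I'll advise holding the budget where it is until that comparison is done.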